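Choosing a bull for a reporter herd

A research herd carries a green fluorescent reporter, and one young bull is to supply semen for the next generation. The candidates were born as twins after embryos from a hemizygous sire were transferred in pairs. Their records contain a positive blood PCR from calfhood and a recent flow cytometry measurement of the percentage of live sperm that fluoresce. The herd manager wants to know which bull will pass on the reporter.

Twins that share a fetal circulation keep each other's blood cells, so a non-carrier can test positive in blood. Fluorescence cannot settle the matter because it does not measure DNA. Limited marmoset evidence suggests that even a non-carrier's sperm can glow, although this may not extend to cattle. Before ranking bulls, run transgene PCR on sperm and on skin fibroblasts depleted of blood cells by freezing, thawing and at least five days of reculture. Include host-gene, positive and negative controls, and verify depletion by loss of SRY from cultures of heifers with male twins. Choose a bull positive in both samples.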